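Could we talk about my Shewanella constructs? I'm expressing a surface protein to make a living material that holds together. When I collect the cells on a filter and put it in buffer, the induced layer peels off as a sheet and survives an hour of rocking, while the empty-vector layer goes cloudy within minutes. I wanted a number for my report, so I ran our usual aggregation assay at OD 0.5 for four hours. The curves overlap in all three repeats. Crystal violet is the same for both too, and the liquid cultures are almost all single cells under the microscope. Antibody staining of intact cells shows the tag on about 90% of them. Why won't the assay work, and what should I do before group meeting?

Your assay is probably working, but it measures something different from what your material does. Settling requires cells to meet and stick in dilute suspension, whereas the filter packs them together, where weak or slowly forming bonds can add up to a strong layer. Crystal violet mostly reports attachment to plastic. With good surface display and a sheet that survives rocking, you seem to have the property you wanted, so I'd put a number on the filter test.

Collect equal amounts of cells, matched by OD times volume, on identical filters with the same vacuum and time. Put each in a six-well plate with 5 mL of buffer and rock at a fixed speed. Read the buffer's OD600 at 0, 5, 15, 30 and 60 minutes, returning each sample and avoiding large flakes. Express this as the percentage of cells released, using the same cell load suspended in 5 mL as 100%, since the sheet may resist being broken up afterwards.

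Run three independent cultures each of induced, uninduced and empty vector with inducer. That should take an afternoon once the cultures are ready. Plot the individual release curves and report the percentage retained at 60 minutes. If the induced sheets lose almost nothing, that's a fine result, and you can increase the shaking in steps later to rank constructs. If time is too short, take matched photographs and record the time to breakup.

For group meeting, lead with a side-by-side video and the release curves, followed by the staining. Show the settling and crystal violet results as evidence that the cells cohere when packed without detectably clumping in culture, which is useful for growing and processing a material. I wouldn't repeat either assay.

You can't yet say that the protein itself bridges the cells, because expression could also cause DNA release or extra matrix production. DNase treatment and a control displaying only the anchor and tag would be good next experiments.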